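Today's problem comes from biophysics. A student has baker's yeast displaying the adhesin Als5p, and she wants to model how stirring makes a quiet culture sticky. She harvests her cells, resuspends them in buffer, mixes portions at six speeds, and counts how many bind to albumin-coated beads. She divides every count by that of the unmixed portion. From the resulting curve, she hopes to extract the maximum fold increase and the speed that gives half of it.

Before we fit anything, look at her denominator. Those unmixed cells have been through a centrifuge. Als proteins respond to force, probably by exposing amyloid-forming segments that cluster them into strongly binding patches, and a single spin with gentle resuspension can lift binding by roughly seventy percent. Her curve still rises, so nothing looks wrong. Yet it starts partway up, which shrinks the fold increase and may shift the midpoint.

She needs cells that have never been pelleted. So she should grow them in a medium that doubles as assay buffer, such as synthetic medium with 50 mM MOPS at pH 5.5, although MES holds that pH better. She reads density on an aliquot, throws that aliquot away, and dilutes gently with matching medium if necessary.

Next she swirls just enough to suspend the cells and slowly pipettes 1 mL per tube. Baseline tubes get no further treatment before the beads. She adds one bead per ten cells and shakes at 170 rpm for a fixed time of ten minutes or less, because the assay itself activates cells within about fifteen. She collects the beads magnetically, washes them once gently, and releases the cells in 1 M NaOH for twenty minutes. With the beads removed, she converts OD600 to cell number using her own calibration. That number includes cells stuck to other cells.

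To anchor the model, she compares untouched cells (U), cells spun and resuspended in the same medium (S), and spun cells also vortexed for one minute at 2,500 rpm (V), in triplicate from at least two cultures. S/U gives the handling artifact, and V/U gives total inducibility. Empty-vector cells and an amyloid-impaired mutant should show no activation.

Evidence for the size of the pelleting effect is narrow, so she cannot simply divide by my figure. She must repeat the speed series from unspun culture and normalize to U.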